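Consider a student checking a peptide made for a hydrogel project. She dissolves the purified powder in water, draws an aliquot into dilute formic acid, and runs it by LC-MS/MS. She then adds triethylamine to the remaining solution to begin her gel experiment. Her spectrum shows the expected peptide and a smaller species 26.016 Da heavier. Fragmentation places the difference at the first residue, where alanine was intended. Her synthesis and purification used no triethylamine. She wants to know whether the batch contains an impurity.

You may remember that this mass difference can come from sample handling. When peptides meet triethylamine, acetaldehyde in the reagent can condense with their N-termini and add 26.016 Da. Distilling the base does not reliably prevent it. In that situation we pretreat the base with a primary amine and see whether the peak disappears.

But follow the order of events here. The aliquot was drawn and measured before she added the triethylamine, and the peptide had not encountered it earlier. Whatever that bottle contains, it cannot have changed this spectrum. Repeating the measurement with pretreated base would tell her nothing about the origin of the peak.

So we read the result in the ordinary way, as evidence of a second species in the batch. Proline in place of alanine would fit the mass, although mass alone does not prove it. She should exclude carryover with a blank, review her synthesis record, and estimate the impurity from the chromatogram. If it exceeds what her project can tolerate, she should repurify or remake the peptide.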